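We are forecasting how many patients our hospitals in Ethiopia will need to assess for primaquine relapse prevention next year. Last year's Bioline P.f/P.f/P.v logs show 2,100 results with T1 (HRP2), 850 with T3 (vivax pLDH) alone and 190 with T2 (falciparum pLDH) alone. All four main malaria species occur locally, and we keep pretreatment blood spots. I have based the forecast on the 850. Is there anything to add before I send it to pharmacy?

Your forecast omits ovale patients, who also relapse and may be among the 190. A solitary T2 appears to be the typical reading for both P. ovale and P. malariae, despite the line's falciparum label.

First, recode all 190 as "malaria positive, species unresolved". Do not leave falciparum as a placeholder, because nobody would then have a reason to call these patients back.

Next, test their spots by PCR for all four species. Add those with ovale or vivax to your 850, and recall them for assessment. Malariae alone needs no relapse prevention. Until results arrive, give pharmacy a range of 850 to 1,040 assessments from these two groups. Explain that coinfections among T1-positive patients, and ovale missed by the test, could add more.

For new T2-only patients, give prompt treatment that covers falciparum under national guidelines while species is being established.

Experience elsewhere is mixed and especially thin for ovale, and many of your 190 could truly be HRP2-negative falciparum. Cross-tabulate lines and PCR species, and use those local proportions in future forecasts.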